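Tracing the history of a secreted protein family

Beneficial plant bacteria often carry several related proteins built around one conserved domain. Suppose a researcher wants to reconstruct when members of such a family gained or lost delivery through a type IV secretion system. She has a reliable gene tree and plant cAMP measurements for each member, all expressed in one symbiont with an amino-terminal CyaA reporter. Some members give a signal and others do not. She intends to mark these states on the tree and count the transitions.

An evolutionary reconstruction is only as sound as the states at its tips. Here each state describes a fusion protein, whose behaviour can depend on where the reporter sits. Type IV signals are typically carboxy-terminal, yet some substrates are transferred efficiently only with carboxy-terminal CyaA, while a protein with the same domain may be hindered by that placement. Tagging a family uniformly can therefore create apparent losses of secretion. Possible causes include signal masking, misfolding and disrupted chaperone contact, none of which need reduce protein abundance.

The remedy is to examine every member in both orientations. CyaA–protein and protein–CyaA are assembled under one promoter in one backbone, each as a continuous reading frame with a single, final stop codon. Only members with a controlled positive or their own validated orientation are exempt. The construct list also includes unfused CyaA and a known substrate in its established configuration. Truncations are deferred until a deliverable fusion has been identified.

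Once expression is verified, each construct is assayed in the wild type and a secretion mutant. Untreated plants and the unfused reporter supply the background for that particular experiment. The known substrate must show secretion dependence in the same assay, since success with another reporter does not guarantee this.

The two orientations are then evaluated independently and never averaged. A member is coded as delivered when either reproducibly exceeds background and declines clearly in the mutant. A member with just one tested, negative orientation is inconclusive and enters the tree as missing data until the other is built. When both are expressed and negative with sound controls, the entry is "translocation not detected", qualified by orientations and sampling times. Only then should transitions be counted.

Evidence for orientation effects is too narrow to supply a correction factor, so each member must be checked directly. Nor does a change in preferred orientation prove that the signal has moved during evolution.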